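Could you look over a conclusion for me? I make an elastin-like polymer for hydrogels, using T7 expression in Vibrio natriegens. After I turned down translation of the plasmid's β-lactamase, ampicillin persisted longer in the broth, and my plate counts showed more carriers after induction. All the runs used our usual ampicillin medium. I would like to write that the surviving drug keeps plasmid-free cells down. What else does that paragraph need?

It needs cultures without ampicillin, because your change also lowered the cost of making the marker. Induce both constructs with and without the drug, and sample every few hours. Calculate retention as selective colonies divided by plain colonies, using plates that both constructs tolerate. Then compare the gain, new minus original, between media. A smaller gain without drug supports selection. Matching gains mean that selection is not the explanation, leaving reduced burden likely but unproven. That can happen in E. coli, and this control will show whether it happens in your host.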